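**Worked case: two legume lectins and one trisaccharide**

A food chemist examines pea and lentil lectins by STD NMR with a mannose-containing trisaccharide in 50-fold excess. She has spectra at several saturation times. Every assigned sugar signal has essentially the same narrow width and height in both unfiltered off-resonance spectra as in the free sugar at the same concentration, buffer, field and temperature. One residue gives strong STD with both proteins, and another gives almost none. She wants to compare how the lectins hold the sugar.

The standard treatment ranks protons by relative STD, and its weakness is that a missing response does not always mean a missing contact. When exchange between free and bound states severely broadens particular protons, their STD becomes unmeasurable, and normalization favors whatever remains sharp. Such data call for a qualitative account of broadening and STD together.

Here, however, the sugar's signals retain their widths and heights with both lectins, in spectra taken without a filter. Nothing has been lost to broadening, so the standard treatment is appropriate.

For each proton, calculate STD = (I_off − I_on)/I_off at every saturation time. Obtain the initial slope of its build-up curve, which reduces bias from differences in longitudinal relaxation. Within each lectin's dataset, divide all slopes by the largest and multiply by 100.

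The two percentage maps can then be compared directly as patterns of contact. The strongly responding residue lies closest to the protein in both complexes. The nearly silent residue has sharp, measurable signals, so the chemist can report little or no detected contact there.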